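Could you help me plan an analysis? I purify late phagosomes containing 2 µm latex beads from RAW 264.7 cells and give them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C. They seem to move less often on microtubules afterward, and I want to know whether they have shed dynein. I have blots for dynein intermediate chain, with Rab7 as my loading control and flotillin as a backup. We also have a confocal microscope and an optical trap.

Use bead number as your loading control. Your treatment is likely to remove roughly half of both Rab7 and flotillin, while leaving dynein on the membrane in a more scattered arrangement. A normalized band reports target fraction retained divided by reference fraction retained, so either marker would give about 1/0.5 = 2. Your backup would appear to confirm a doubling that never happened. Not every lab sees this pattern, so test it as follows.

1. Establish the amount before anything else. Read each washed suspension at 600 nm, convert optical density to bead concentration with a standard curve, and load equal numbers. Include buffer and 10, 20 and 30 mM cyclodextrin. Keep exposures in the linear range, plot the three proteins individually, and use filipin to verify that cholesterol fell.

2. Look at where the dynein sits. Stain for it, code the slides, and draw a confocal intensity profile around 20 or more phagosomes per condition. Each profile's mean measures amount and should match your blot, while its standard deviation measures patchiness. Lower variation around the same mean suggests dispersed clusters, although you will not resolve fine detail.

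3. Characterize the transport defect. Record the proportion that move and their speed. In the trap, compare time above half-maximal load between stalls of matched force. Motors that cooperate poorly give fewer moving phagosomes and shorter stalls, with normal speed in those still moving. Expose motor-coated beads to the same doses to exclude an effect on dynein itself.

4. Test the cause. Extraction both scatters dynein and removes Rab7, so add purified lipophosphoglycan as a separate condition. Confirm that it disperses clusters while sparing cholesterol, Rab7 and dynein. Impaired transport there would support dispersal as sufficient.

Conclude that dynein was shed only if its signal per phagosome falls. Reduced movement can occur with a full complement of motors.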